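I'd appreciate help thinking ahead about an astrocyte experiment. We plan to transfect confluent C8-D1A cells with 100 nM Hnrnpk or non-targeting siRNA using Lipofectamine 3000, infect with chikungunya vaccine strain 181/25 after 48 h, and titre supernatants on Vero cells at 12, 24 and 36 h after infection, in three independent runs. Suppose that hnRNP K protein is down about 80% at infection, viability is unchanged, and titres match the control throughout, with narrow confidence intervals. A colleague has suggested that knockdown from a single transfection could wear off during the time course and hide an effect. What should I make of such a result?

The detail that matters for your colleague's concern is that the cells are confluent. Knockdown by siRNA fades largely because cell division dilutes the loaded silencing complexes, and a confluent monolayer divides slowly. Your samples fall 60, 72 and 84 hours after transfection, within the roughly four to seven days that silencing commonly lasts even in dividing cells.

For recovery to hide an effect, hnRNP K would have to return early enough for the virus to make up any lost ground. But the protein is 80% down at infection, and a chikungunya replication cycle takes only about 6 to 8 hours, so the 12-hour harvest comes from cells that are still depleted. A late rebound might narrow a difference at 36 hours, but you would then expect an early gap that closes. Matching titres at all three times do not fit that explanation, and I would not add a second transfection.

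I would take this as a sound negative result: reducing hnRNP K by about 80% does not measurably change production of infectious 181/25 in C8-D1A cells over 36 hours under your infection conditions. Report the titre ratios and their confidence intervals, which show how large an effect you can exclude, alongside the blot and viability data. Word the conclusion in terms of depletion, since about a fifth of the protein remains. The virus does not need normal hnRNP K levels to reach its usual yield in these cells.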